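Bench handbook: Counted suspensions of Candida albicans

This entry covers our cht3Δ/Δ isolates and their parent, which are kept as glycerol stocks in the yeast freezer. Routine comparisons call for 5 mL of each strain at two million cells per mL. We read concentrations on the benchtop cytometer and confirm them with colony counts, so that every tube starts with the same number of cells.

1. Grow every strain on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours. YPD broth leaves mutant cells joined, and each group counts only once.
2. Restreak on the same medium for 14 hours at 30°C, because the mutant should separate under these conditions.
3. Scrape into PBS, wash and resuspend. A broth subculture could bring the clusters back.
4. Before counting, inspect a few hundred particles, since the evidence for this preparation is thin. Mutant and parent should have similar numbers of cells per particle.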